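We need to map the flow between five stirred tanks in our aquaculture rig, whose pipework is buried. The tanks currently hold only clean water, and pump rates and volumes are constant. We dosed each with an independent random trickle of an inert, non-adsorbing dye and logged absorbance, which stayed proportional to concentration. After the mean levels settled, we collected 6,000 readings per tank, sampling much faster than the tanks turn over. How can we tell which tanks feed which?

You can use an ordinary autoregressive analysis with partial directed coherence (PDC).

The thing to settle beforehand is whether any tank affects another nonlinearly. A few such couplings can give PDC a crowded, false network that still passes phase-shuffled tests. A tracer consumed by a second-order reaction, or pumps responding to concentration, would make me want a nonlinear measure alongside it. In your rig, each pipe carries dye at a fixed flow multiplied by the upstream concentration, and the readout is proportional too. With random dosing, that is a linear stochastic system, so the extra analysis is unnecessary.

1. Subtract each tank's mean absorbance and confirm that no drift remains.

2. Fit all five series together in a multivariate autoregressive model. Try orders long enough to cover pipe transit times, and take the one with the lowest Bayesian information criterion. Check that little autocorrelation remains in the residuals.

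3. Form A(f) = I − Σ_m A_m exp(−2πifm/fs). Here I is the identity matrix, A_m holds the coefficients at lag m, and fs is your logging rate.

4. Evaluate |A_ij(f)|²/Σ_k|A_kj(f)|² to get PDC from tank j to tank i. Average it over a frequency range chosen in advance to cover the turnover timescales.

5. Make at least 100 surrogate datasets by randomising the Fourier phases separately for each tank. Refit each, and accept a connection at the 5% level when its value exceeds the surrogates' 95th percentile.

6. Because experience with network estimators differs between laboratories, check yours on a simulated rig with known plumbing and matching record length and spectra. Over about 100 runs, real pipes should be found consistently, and absent ones should appear roughly 5% of the time or less.

Draw the accepted connections as your flow map. The PDC values are normalised measures of influence, so do not read them as flow rates.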